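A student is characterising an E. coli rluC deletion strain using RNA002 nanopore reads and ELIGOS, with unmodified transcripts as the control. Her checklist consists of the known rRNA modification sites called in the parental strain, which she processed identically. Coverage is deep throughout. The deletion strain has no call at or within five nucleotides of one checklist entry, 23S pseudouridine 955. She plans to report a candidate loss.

**When is an absent call uninformative?**

It says little when coverage is poor or wild type also lacks that particular call, as usually happens at m6A1618 but not m6A2030.

**Does that concern apply here?**

No. Labs differ in what they detect, so you should check your own parent, but every entry on her checklist was already called in hers, and coverage is deep.

**What should she report?**

She should report a candidate loss at position 955, as planned, and follow up with the usual error-rate comparison and site-specific confirmation.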